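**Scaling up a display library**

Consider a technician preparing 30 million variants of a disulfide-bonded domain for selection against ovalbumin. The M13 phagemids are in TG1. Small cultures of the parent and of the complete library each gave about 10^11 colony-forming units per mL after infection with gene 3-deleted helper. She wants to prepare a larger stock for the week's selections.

Some libraries yield far fewer phage than their parent after superinfection, possibly because harmful variants spread among F-positive producers. Such cases call for electroporating the plasmid pool into F-negative cells that carry helper DNA.

Here, however, the complete library has already matched its parent. The technician should scale up as usual by growing TG1 to mid-log phase, adding helper, selecting for both markers overnight and titering the cleared supernatant. At the same yield, 1 mL supplies roughly 3,000 copies per clone. Changing hosts would add a potential bottleneck with no demonstrated benefit.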